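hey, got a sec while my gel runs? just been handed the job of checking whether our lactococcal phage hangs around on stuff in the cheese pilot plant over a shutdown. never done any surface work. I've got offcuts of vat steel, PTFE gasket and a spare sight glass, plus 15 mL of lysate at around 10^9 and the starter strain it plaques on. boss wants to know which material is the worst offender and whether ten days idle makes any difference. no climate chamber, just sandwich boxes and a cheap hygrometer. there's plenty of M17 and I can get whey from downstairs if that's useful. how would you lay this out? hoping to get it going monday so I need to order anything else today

I'd dry the phage on in whey, since that's what real residue looks like.

- Dilute lysate 1:10 in filter-sterilised whey and put 10 µL spots on cleaned, marked patches, fifteen per material.
- Box them at plant temperature over saturated potassium carbonate (about 43% humidity), or table salt (75%) if the plant stays damp.
- Sample three patches once dry and on days 1, 3, 7 and 10. Swab wet then dry, and vortex both swabs in 2 mL M17.
- Plate with 10 mM calcium chloride, including whey alone, as it may carry phage.

Rank materials by log drop from their own day zero, and report what's left at day 10. Note starting PFU per wetted area too, since beading on PTFE concentrates phage and may prolong survival (uncertain in whey). Real splashes also bead, so identical drops are fair.

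Today, order flocked swabs, syringe filters and any missing salts. Expect survivors, as dairy phages are tough.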